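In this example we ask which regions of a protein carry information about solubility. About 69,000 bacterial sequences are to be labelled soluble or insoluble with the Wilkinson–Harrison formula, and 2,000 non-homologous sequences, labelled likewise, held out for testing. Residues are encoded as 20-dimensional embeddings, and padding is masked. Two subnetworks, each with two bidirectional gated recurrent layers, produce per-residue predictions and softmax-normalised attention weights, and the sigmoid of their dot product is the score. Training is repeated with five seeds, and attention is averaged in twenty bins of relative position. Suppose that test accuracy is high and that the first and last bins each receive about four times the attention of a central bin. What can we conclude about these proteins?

The first thing to examine is what the labels contain. The Wilkinson–Harrison formula uses the fraction of turn-forming residues (N, G, P and S) and the average net charge from K, R, D and E. These are whole-sequence composition terms, so shuffling a protein leaves its label exactly unchanged, and a residue counts the same at a terminus as in the middle. High test accuracy shows that the network has learned to approximate this arithmetic. Using non-homologous test sequences doesn't change that, since the same formula labelled them.

Why, then, would attention favour the ends? A fourfold excess puts roughly 30% of the weight on 10% of the sequence. In a bidirectional recurrent network, the forward state has seen the whole protein at the last residue, and the backward state has seen it at the first. Those are natural places to read off a running tally of composition, so attention there can reflect information gathered from anywhere. This could easily produce an effect of the size you describe, and neither masking the padding nor changing the seed removes it.

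Real termini do have somewhat distinctive compositions, which might make them slightly better predictors of the label. However, the central 90% supplies most of the counted residues, and any such correlation would still concern the formula's output, with no measured solubility behind it.

We can conclude that the model reproduces the Wilkinson–Harrison classification, but nothing about which regions govern the solubility of these proteins. The terminal peaks most likely come from the architecture. To check, shuffle each sequence, keep its label and retrain, and I would expect both the accuracy and the peaks to persist. To ask the biological question, you need experimentally measured solubility labels, with that shuffled baseline for comparison and terminal swaps or truncations to test any regions that emerge.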